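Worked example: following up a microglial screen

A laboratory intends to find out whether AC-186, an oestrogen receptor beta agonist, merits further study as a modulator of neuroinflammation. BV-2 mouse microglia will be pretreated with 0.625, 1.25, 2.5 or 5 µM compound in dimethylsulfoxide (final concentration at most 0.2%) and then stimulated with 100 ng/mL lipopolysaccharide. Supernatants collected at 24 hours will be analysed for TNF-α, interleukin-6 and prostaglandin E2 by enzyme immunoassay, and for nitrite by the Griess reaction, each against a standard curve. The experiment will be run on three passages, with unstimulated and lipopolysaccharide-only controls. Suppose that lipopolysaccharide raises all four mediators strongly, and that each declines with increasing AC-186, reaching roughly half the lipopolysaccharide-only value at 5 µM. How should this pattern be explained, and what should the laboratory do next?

We have four mediators falling together, so let's look for a shared cause. Lipopolysaccharide induces all four through TLR4 signalling, including NF-κB, so damping that pathway would fit. Having fewer living cells would fit too.

Could AC-186 plus lipopolysaccharide be killing them? To explain the whole effect, we would need to lose roughly half the productive cells, and early, because much of the TNF-α is released within hours. Our supernatants can't exclude that, but such heavy loss would usually be obvious under the microscope. BV-2 cells generally tolerate this lipopolysaccharide dose, and nothing here suggests that 0.6–5 µM compound is lethal. It is worth checking, but it is the less likely explanation.

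Next we have the dimethylsulfoxide, which can itself suppress inflammatory responses and may rise with dose. At 0.2% or less, we would expect a small effect, well short of halving everything. Interference with detection is also unlikely, since it would have to affect sandwich immunoassays, a competitive immunoassay and Griess chemistry in the same apparent direction.

Our best reading is therefore that AC-186 causes real, concentration-dependent suppression of microglial inflammatory activation, and merits further study. We should confirm it with matched solvent and a live-cell count in lipopolysaccharide-treated wells, then examine NF-κB activation and iNOS and COX-2 expression. Because micromolar dosing doesn't establish the target, we should also test whether oestrogen receptor beta knockdown or the antagonist PHTPP removes the effect, before moving to primary microglia.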